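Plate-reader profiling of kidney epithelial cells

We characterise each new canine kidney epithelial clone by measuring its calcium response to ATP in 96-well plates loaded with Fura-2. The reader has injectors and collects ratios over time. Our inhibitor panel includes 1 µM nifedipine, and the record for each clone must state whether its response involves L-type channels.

The dye reports Ca²⁺ from every source, including any response to an inhibitor. Nifedipine provokes such a response in some non-excitable cells. We cannot assume that these clones do or do not share it.

1. Challenge spare wells with buffer in which about 50 mM KCl replaces equal NaCl, followed by ATP. A response to ATP alone makes L-type involvement unlikely, so enter that and omit nifedipine.

2. Otherwise, read fresh wells for two minutes before injecting anything. Dosing plates beforehand would conceal raised baselines or store depletion, which both score as false inhibition.

3. Inject light-protected nifedipine or vehicle and read every 5–10 seconds for five to ten minutes. An endpoint would miss a transient. Keep flashes brief to preserve the drug.

4. Compute each well's background-corrected ratio minus its pre-injection average. A true increase exceeds vehicle, with 340 nm rising and 380 nm falling. If you see one, mark nifedipine unusable for that clone and vet a chemically unrelated blocker.

5. Where the blocker is silent, proceed to ATP. Score the clone positive only if both ATP and potassium responses are reduced, since that links the inhibition to voltage-gated entry.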